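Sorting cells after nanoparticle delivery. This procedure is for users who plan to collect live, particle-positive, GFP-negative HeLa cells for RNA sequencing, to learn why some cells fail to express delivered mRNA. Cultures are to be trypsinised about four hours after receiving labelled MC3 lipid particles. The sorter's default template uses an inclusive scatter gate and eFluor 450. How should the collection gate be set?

1. Back-gate the intended collection onto scatter beforehand. Treatment produces membrane-damaged cells with low forward scatter, nearly normal uptake and practically no early GFP, which match your target.
2. Compare unfixed aliquots stained with eFluor 450 and with propidium iodide/Annexin V. The former misses about half of these cells, whereas the latter labels all of them.
3. Record the damaged fraction separately, since pooling it would confound the sequencing with cell injury.
4. Try a collection gate limited to stain-negative cells in the main scatter population, and proceed once a test sort confirms they are intact.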